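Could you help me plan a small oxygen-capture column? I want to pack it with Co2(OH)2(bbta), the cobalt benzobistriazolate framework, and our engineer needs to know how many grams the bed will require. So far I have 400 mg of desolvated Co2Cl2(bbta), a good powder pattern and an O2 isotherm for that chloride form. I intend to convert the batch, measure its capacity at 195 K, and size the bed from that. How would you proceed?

Most chemists would begin with the published KOH exchange, but I would avoid it for a design number. It can leave appreciable Co(OH)2 among otherwise good crystals, lowering the capacity. You would then be sizing the column around one batch's contamination.

Give your powder three successive 400 mL baths of 1 M aqueous ammonia, each lasting 24 hours at room temperature, and filter between them. The low hydroxide concentration is probably what spares the cobalt, while the large excess drives out chloride. Wash in daily changes of water for at least three days, until it is no longer basic. Rinse with methanol, hold under vacuum for 12 hours at 160 °C, and transfer under nitrogen.

Success has varied from group to group, so confirm low chlorine, no Co(OH)2 reflections, and carbon and nitrogen near 23.25% and 27.11%. Expect roughly 7 to 8 mmol/g of O2 at 195 K and 1 bar.

For the minimum bed mass, divide the oxygen load per cycle by the working capacity at your actual operating pressures and temperature.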